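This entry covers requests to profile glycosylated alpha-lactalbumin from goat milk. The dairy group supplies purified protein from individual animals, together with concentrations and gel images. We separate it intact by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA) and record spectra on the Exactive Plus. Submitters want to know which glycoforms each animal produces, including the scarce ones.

1. Measure satellites n × 113.993/z above strong, medium and weak glycoforms (n = 1 to 3; z is charge). These TFA adducts steal signal and resemble extra glycoforms.
2. **Turn on All Ion Fragmentation (AIF) at 10 eV.** The collision cell can leave only a few percent adducts where in-source collision-induced dissociation, even at 100 V, makes no difference.
3. Where separation allows, substitute 0.05% difluoroacetic acid for all the TFA, because blending or halving leaves adducts behind. With AIF, expect almost none. Reselect charge states, which rise by about one, and look for satellites at n × 96.002/z.
4. Choose the condition giving the most clean, non-overlapping glycoforms above a fixed threshold in all three replicate injections, since scarce forms must be reproducible.
5. Compare sialic acid loss (291.095 Da) with AIF on and off, because activation can break glycans.
6. Run an on/off pair for in-source activation too. This advice rests on limited evidence, and some sources do remove adducts.
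7. Label compositions as proposed, since mass alone cannot establish them.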